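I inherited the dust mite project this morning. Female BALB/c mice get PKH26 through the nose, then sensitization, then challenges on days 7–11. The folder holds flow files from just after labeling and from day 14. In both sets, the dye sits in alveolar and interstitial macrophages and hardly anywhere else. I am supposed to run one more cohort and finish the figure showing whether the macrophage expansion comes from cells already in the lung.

What do these files actually cover? Neither shows the lung while macrophages are turning over. Dendritic cells can become dye-positive then and be negative again by the end, and any that slipped into my macrophage gate would pass as residents.

So my cohort needs harvests on days 8 and 11, each with four labeled mite mice, three labeled saline mice and an undyed mite mouse for the threshold. Nobody has pinned down peak uptake, so I won't trust one negative day.

I need CD64 and MerTK to separate macrophages from dendritic cells before I open the dye channel. Negative monocytes and granulocytes won't settle anything, since they can stay negative regardless. For every gate I'll record both positive cells and positive cells divided by total cells.

The interstitial signal is no reason to redo the dosing. I'll measure its starting fraction as a baseline and use Siglec-F to look for alveolar contamination.

If dendritic cells light up, the figure must survive their stricter exclusion, and I'll want Ki67 before arguing for local proliferation.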